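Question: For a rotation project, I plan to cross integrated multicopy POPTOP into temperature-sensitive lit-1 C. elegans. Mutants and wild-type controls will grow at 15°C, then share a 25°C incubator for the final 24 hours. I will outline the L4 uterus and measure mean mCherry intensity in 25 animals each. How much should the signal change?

Best answer: People will warn you that warmth alters array expression, but your controls get the same shift.

The harder issue is that your mutation changes where a DNA-binding protein accumulates, while your detector is a large stack of sites for that protein. Such a detector may respond to the extra supply even as natural targets shut down.

Without LIT-1, export of POP-1 falters and signaling weakens, so most people would predict dimming. In the L4 uterus, you may well get a two- to threefold increase. One untested idea is that the array needs unusually plentiful POP-1 to activate. You could easily decide that your cross was wrong, or that LIT-1 inhibits Wnt signaling.

Other labs have had mixed outcomes, so treat your experiment as the check on your own strain. Subtract background, normalize to the shifted controls, and include sys-1 RNAi, which should give about a tenth of the control signal. Don't infer activator or inhibitor from the direction. For that, image GFP::POP-1 in the uterus and count seam cells in animals with lit-1 reduced earlier in development. More nuclear POP-1 and fewer than 16 cells per side would support weaker signaling despite the brighter uterus.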